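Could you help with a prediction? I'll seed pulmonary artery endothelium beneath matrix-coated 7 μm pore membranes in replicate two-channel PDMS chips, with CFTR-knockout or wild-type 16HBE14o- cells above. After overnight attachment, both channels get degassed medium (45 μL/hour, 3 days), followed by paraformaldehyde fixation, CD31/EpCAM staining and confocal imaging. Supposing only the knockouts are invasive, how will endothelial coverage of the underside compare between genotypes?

A 7 μm pore is wide enough for a motile epithelial cell to squeeze through, and a thin matrix coating is a modest obstacle over three days. Invasive knockouts should therefore reach the underside, where they can spread, divide and compete with endothelium for the same surface. Under the stated assumption, wild-type cells remain on top.

Bubbles or uneven flow could also strip endothelium and mimic invasion damage. However, for a typical channel about 1 mm wide and 0.2 mm high, 45 μL/hour gives roughly 0.02 dyn/cm², hundreds of times below arterial shear. Degassing makes bubbles less likely, and both genotypes share the same geometry and perfusion. A leakier knockout layer might prevent flow effects from cancelling exactly, but equal slow flows should leave little pressure across the membrane. Any bubble damage would tend to appear as bare stretches in either genotype, whereas invasion produces gaps occupied by EpCAM-positive cells.

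Another possible asymmetry is optical. If knockouts pile up, they could dim the CD31 signal or appear to lie underneath in a projection. That would have to erase recognizable endothelial junctions to change the result, which is unlikely in confocal stacks taken from the endothelial side, with the membrane used as the depth reference.

Endothelial coverage should be lower in the knockout chips. Their undersides should show EpCAM-positive patches spreading from the pores, with CD31-positive cells displaced or missing there, while wild-type chips retain a largely continuous endothelial sheet. The size of the loss cannot be predicted from these details, so it is best measured as the fractions of underside area that are endothelial, epithelial and bare.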